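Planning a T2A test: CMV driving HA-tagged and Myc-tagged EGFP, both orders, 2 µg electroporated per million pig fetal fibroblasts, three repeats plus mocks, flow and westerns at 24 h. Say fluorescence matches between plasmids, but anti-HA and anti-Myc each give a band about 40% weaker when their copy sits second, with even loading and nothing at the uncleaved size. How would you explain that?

At T2A, the ribosome releases the upstream protein without forming the glycine–proline bond, then either carries on or drops off. Drop-off reduces the second product without leaving a fusion band, which fits your blots. Could the tags themselves affect EGFP expression? They could, but each antibody compares the same tagged protein in two positions, so a tag's general effect cancels, and both tags show the same loss.

The likeliest explanation is therefore that skipping is efficient, but only roughly 60% of ribosomes go on to make the second copy. Fluorescence matches because either plasmid yields about one unit of upstream EGFP plus 0.6 downstream, and flow sees only the sum.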